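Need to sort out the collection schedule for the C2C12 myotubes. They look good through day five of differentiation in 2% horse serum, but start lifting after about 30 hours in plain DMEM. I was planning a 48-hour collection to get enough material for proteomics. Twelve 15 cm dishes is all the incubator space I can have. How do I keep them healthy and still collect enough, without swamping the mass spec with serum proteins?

I'd collect for 24 hours, from day four to day five, and pool separate platings if you need more. Pushing to 48 hours would mostly add protein from dying cells, and starting a day earlier catches the myotubes before contraction pulls them off.

Coat the dishes with 0.1% gelatin and differentiate as usual. Wash gently three times with warm DMEM or PBS containing calcium and magnesium, leave them in serum-free DMEM for an hour, and discard that medium, since it carries much of the residual serum. Then add 15 mL per dish of DMEM with glutamine and pyruvate. Clear the 180 mL harvest at 300 g for 10 minutes and 2,000 g for 20 minutes, then freeze at -80 °C or concentrate it.

That should be ample for a soluble secretome. Vesicle yields are tighter, but modern instruments need only a few micrograms with an SP3 or S-Trap preparation, so ask your facility before scaling up.

If you fall short, test two spare dishes with a second 24-hour collection, one in DMEM with insulin, transferrin and selenium, and the other after a day's recovery in 2% horse serum and fresh washes. Keep those harvests only if attachment and LDH release match the first. Avoid albumin-containing supplements, skip insulin if you study metabolic signaling, and include horse and bovine proteins in the database search.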